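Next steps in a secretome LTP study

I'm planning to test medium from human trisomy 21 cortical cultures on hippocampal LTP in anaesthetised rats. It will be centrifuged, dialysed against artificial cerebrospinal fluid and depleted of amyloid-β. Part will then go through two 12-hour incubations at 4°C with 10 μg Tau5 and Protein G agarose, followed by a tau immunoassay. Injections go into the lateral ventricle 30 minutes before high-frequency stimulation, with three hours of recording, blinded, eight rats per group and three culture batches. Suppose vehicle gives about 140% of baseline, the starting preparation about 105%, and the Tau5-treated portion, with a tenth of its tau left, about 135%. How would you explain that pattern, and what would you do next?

I start with the size of the effect. Potentiation falls from 40 points to 5, then returns to 35, so removing 90% of the tau accompanies recovery of about six-sevenths of the deficit. The blocker is retained by dialysis and survives amyloid-β depletion, which fits a tau species.

My main question is whether the extra 24 hours with antibody and agarose could remove activity regardless of tau binding, since the starting preparation never receives that handling. Adsorption or decay would have to eliminate most of the active dose. That is possible for a scarce, sticky protein, but the conditions are mild, agarose binds relatively little, and this factor has already survived dialysis and another depletion. If that depletion used beads, it has passed a very similar challenge. I therefore think nonspecific loss is the less likely explanation, although a matched control is needed to exclude it.

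I also wonder whether Tau5 could pull down an active partner along with tau. That would give the same pattern, but it requires most of the blocker to be tau-bound, and nothing here points to such a partner. It mainly limits how precisely I can name the active species.

My reading is that secreted tau carrying the Tau5 mid-region epitope, quite possibly as fragments, is responsible for most of the LTP block. Next I would split each batch between Tau5 and isotype-control beads for identical incubations, expecting about 135% and 105% respectively. Recovery with the control beads would overturn the attribution. I would then confirm with a second mid-region antibody and add back recovered tau at its original concentration, alongside control eluate, expecting the block to return. Finally, I would test euploid medium, ideally isogenic, to establish whether the activity depends on trisomy 21.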